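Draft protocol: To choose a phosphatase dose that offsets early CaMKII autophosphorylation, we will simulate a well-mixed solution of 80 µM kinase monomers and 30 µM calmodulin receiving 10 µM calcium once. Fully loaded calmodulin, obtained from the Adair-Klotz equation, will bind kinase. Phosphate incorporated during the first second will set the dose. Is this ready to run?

Comments: The draft assumes that a carrier with several sites equilibrates at once with a small dose of ligand. Early in such reactions, slow sites lag and the ligand is divided among many carriers, so completely filled ones can be far rarer than calculated.

Calmodulin probably behaves this way, with its sluggish C-lobe and rapidly emptying N-lobe. You would overrate the kinase and prescribe too much phosphatase.

At these concentrations, the equilibrium shortcut overshoots lobe-resolved kinetics about 100-fold, despite an opposing severalfold error from admitting only fully loaded calmodulin to the kinase. Both figures are computational and await bench validation. Revise as follows before running.

1. Write mass-action equations for all nine combinations of lobe occupancy, free and kinase-bound, conserving calcium.
2. Constrain each cycle so that kinase tightens calcium binding by the same factor that calcium tightens kinase binding.
3. Let paired subunits phosphorylate at about 1 per second with full calmodulin, and 10 to 20 times slower with one loaded lobe.
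4. Verify that fully loaded species total at most 2.5 µM, then calculate the dose.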